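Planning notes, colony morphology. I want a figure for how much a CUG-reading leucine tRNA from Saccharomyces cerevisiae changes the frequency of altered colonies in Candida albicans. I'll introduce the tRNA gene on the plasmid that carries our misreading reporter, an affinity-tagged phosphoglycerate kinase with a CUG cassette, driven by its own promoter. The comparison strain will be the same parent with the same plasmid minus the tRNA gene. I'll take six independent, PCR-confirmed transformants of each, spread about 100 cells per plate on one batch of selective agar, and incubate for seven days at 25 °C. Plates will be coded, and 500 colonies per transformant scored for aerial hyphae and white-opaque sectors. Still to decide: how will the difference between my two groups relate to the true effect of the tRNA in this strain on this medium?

Candida albicans normally reads CUG mostly as serine. The introduced tRNA competes with the native one and inserts extra leucine at CUG positions across the proteome, which can alter colony development. Since the two plasmids differ only by the tRNA gene, subtracting the control frequency isolates the effect of adding it.

Could the tagged phosphoglycerate kinase itself alter colonies? Both groups express it from the same promoter on the same backbone, so any burden goes into the shared baseline. To distort the difference, it would have to act very differently when the tRNA is present. More leucine at one cassette position in an extra copy of an already abundant enzyme is an implausible cause of that, compared with substitutions in thousands of native proteins. No additional reporter control is needed.

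The difference should therefore be a fair estimate of the tRNA's true effect in this strain, on this agar, after seven days at 25 °C. Independent transformants average out clonal quirks, one agar batch keeps conditions matched, and coding prevents biased scoring.

For the analysis, I'll calculate the fraction of altered colonies for each transformant and compare the groups with six replicates each. With 3,000 colonies per group and frequencies near 10%, for example, counting alone gives a standard error of roughly 0.8 percentage points on the difference. Variation among transformants will add to that, so I'll report the mean difference with a confidence interval based on the transformant values.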